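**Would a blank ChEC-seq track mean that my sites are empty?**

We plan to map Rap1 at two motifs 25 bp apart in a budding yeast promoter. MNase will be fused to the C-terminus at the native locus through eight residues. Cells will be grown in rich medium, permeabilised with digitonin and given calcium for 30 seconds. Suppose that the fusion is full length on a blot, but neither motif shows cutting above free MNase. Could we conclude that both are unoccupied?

**Best answer**

You would be detecting one molecule through the action of another, held to it on a short tether. Any such probe works from its attachment point, which may be well away from its target. If the tether can't span the gap, you get silence even when the protein is exactly where you hoped.

Your attachment point is Rap1's C-terminal domain, which is predicted to sit above the DNA-binding domains. On an eight-residue linker, this fusion gives no detectable cleavage, probably because MNase can't get to the DNA, though that explanation is unproven. Occupied and empty motifs would look alike, and you could write off two real sites. The blot only shows that the protein was made.

If you chose that linker to separate the motifs, don't count on any gain. Even Abf1 and Reb1, which tolerate it, cut no more sharply with it. Rebuild with the established linker of about 33 residues, keeping its triple FLAG epitope and cloning residues, followed by MNase residues 83–231. Check that genomic DNA smears on a gel by about 2.5 minutes after calcium, when free MNase barely affects it. Then sample from 10 to 60 seconds, and interpret a blank at your promoter only if known Rap1 sites are cut in the same sample.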